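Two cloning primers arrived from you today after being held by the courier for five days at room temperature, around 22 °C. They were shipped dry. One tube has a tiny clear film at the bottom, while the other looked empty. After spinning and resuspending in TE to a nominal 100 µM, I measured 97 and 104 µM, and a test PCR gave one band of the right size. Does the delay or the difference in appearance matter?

Neither matters, and your primers are fine to use. Dry oligos are stable at room temperature for weeks or longer, and they can dry as a clear film or be invisible. Your readings are within normal error of 100 µM, and the PCR shows that both work.

To keep them in good shape:

1. Make 10 µM working stocks by adding 10 µL of each primer to 90 µL of nuclease-free water or 10 mM Tris at pH 8.
2. Store these and the TE stocks at −20 °C, where the concentrated stocks should last at least a couple of years.
3. Thaw fully, mix and spin before pipetting.

Go ahead with your cloning, using a high-fidelity polymerase and typically 0.5 µM of each primer.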